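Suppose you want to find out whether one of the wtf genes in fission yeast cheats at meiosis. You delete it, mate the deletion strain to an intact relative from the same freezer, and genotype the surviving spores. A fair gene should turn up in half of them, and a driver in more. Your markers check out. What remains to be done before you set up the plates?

Sequence the gene's closest paralogs in both strains you will actually mate, starting with those that encode only an antidote. Relatives can differ, because gene conversion in an ordinary cross can paste driver sequence into a paralog, which may then rescue spores. If both parents carry it, drive can vanish. We don't know how often this occurs. So amplify from unique flanks, Sanger-sequence each whole gene, and look for stretches copied from the driver. If you find one, delete that paralog in both parents and compare crosses with and without it.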